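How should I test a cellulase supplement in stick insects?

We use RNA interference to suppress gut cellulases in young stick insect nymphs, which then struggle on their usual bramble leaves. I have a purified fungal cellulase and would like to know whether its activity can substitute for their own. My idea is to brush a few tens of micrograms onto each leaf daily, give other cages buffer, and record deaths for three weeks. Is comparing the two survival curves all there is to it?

Enzyme against buffer is the usual design, but it changes two things at once, because the nymphs get both a catalyst and some easily eaten protein. If they cannot open leaf cells properly, that small meal may keep some alive. Calculating the dose as a percentage of leaf protein is false comfort, since much of that protein is out of reach. Your cellulase could appear to work without digesting anything.

1. Assign cages randomly to buffer, active cellulase, heat-inactivated cellulase or an unrelated protein such as serum albumin. Match the protein masses and use the same wetting agent everywhere. Add a cellobiose or glucose group to see whether the breakdown products help.

2. Plan for both protein controls to give intermediate survival. Support for this comes from a single beetle species, so pilot them in your insects. Failing that, take the midpoint, such as 50% if you expect 25% with buffer and 75% with cellulase.

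3. Choose numbers for the smallest gap you care about. With survival proportions p₁ and p₂, you need about 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² nymphs per group for 80% power at two-sided α = 0.05. That is 55 with controls at the midpoint, and about 150 if they fall at 40% or 60%. Multiply by 1 + (m−1)ρ for m nymphs per cage with within-cage correlation ρ.

4. Check that heating really killed the enzyme, since some fungal cellulases are quite stable. Also check that the active preparation works in your brushing solution and in the gut after a meal.

5. Fit a Cox model with a random effect for cage. Active versus inactivated cellulase answers your substitution question, while albumin versus buffer shows what protein alone does. If inactivated cellulase beats albumin, suspect residual activity or contaminants.

If protein helps somewhat and the sugar does not, that hints that the enzyme's job is to free the cell contents, though survival alone cannot prove it.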